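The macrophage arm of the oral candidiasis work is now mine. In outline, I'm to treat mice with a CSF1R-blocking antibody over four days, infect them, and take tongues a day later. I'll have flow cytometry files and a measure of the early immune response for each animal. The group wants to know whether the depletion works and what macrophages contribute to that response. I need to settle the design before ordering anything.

First, I must count Langerin⁺ dendritic cells, Langerin⁻ residents and recruits separately, and compare each with infected, isotype-treated mice. In this setting blockade depletes the Langerin⁺ cells, so their loss is my test of whether it worked. The Langerin⁻ macrophage-like total shows no clear decline, and watching only that would make me discard a successful treatment.

I need four groups: infected and uninfected, each with blocking antibody or isotype. Infection lowers Langerin⁺ numbers by itself, so healthy mice can't be the baseline for treated, infected ones.

I'll use C57BL/6 mice and inject AFS98 intraperitoneally, giving 2 mg on day −3 and 0.5 mg on days −1 and 0. On day 1, I'll trim the muscle from each tongue, mince what remains, and digest it for 45 minutes at 37°C in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I. I'll skip the density gradient and add counting beads to get cells per tongue.

My parent gate will be live CD45⁺CD11c⁺MHCII⁺, divided by Langerin and CD11b. For any sorting, I can use EpCAM in place of Langerin. CD64 won't define macrophages for me, since Langerin⁺ cells in uninfected tongue carry plenty of it while expressing the dendritic cell factor Zbtb46.

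Within each Langerin⁻ subset, I'll score Ly6C⁺CCR2⁺ cells as recruits and use Ly6C⁻CCR2⁻ cells to estimate residents. Infection adds recruits to this gate, and they might mask a resident loss. They can also lose both markers, which is why I want the uninfected pair.

If residents fall along with Langerin⁺ cells, I'll call the depletion broad. If residents stay level, I'll call it selective within that gate. Neither result tells me whether the survivors function. I'll therefore present any change in the immune response as an effect of blockade, and plan a Langerin-specific depletion as the next experiment.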